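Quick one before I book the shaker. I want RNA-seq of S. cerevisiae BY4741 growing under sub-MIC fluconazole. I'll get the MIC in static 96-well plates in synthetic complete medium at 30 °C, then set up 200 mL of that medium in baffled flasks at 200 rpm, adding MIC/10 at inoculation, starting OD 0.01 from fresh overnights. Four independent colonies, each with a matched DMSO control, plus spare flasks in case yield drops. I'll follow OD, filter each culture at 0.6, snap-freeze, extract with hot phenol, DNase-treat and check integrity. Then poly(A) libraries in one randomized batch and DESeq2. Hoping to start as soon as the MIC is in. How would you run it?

Picture a cell leaving the overnight culture. It lands in fresh medium with fluconazole, comes out of lag and doubles about six times between OD 0.01 and 0.6, which takes roughly ten to fourteen hours. Fluconazole acts gradually, as Erg11 is inhibited and growth dilutes existing ergosterol. Six doublings should allow that response to develop while erasing most of the overnight's history. We will be measuring cells adapted to the drug, which fits the question.

Does the dose carry over from a still well to a baffled flask? Sterol synthesis needs oxygen, and azole endpoints depend on inoculum and reading time, so potency could shift. But medium and temperature match, and a tenfold margin makes severe inhibition unlikely. The response could instead be modest, yet sterol feedback can change transcription before growth slows, so similar growth curves would not mean failure. We are also following OD in the actual flasks, so unexpected inhibition would show before we pay for libraries.

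Could the cells have moved into another state by harvest? At OD 0.6, standard synthetic complete medium should still have ample glucose and enough supplements for BY4741's auxotrophies, and a suitably sized baffled flask keeps them aerated. Fluconazole is stable and water soluble, so it should not fade overnight. Harvesting each culture at the same OD keeps nutrient use comparable even if treated cells arrive later, and the matched DMSO covers solvent effects.

Finally, cells stranded on a filter can begin a stress response within minutes, but filtering and snap-freezing as planned keeps that interval short and similar in both groups. Each flask should yield far more RNA than we need.

I would go ahead as planned once the MIC is in. I'm fairly confident the design will capture growth under sub-MIC fluconazole, with the remaining risk being a small response at this dose.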